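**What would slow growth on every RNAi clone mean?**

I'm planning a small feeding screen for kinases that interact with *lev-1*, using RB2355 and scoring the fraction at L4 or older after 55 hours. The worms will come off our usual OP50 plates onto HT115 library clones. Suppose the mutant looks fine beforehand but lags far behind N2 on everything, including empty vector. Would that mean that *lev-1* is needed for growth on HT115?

No. A CRISPR *lev-1* deletion grows normally on HT115. RB2355 lags because it also carries a mutation in the copper importer *chca-1*, which barely matters on OP50 but leaves worms short of copper on HT115. No RNAi is involved. Comparison with N2 alone can't separate the listed deletion from the rest of the stock's genome, and neither can PCR for that deletion.

To confirm this on your plates, time egg to mid-L4 for N2, RB2355 and an independent *lev-1* null, together on OP50 and empty-vector HT115. Bleach to avoid carrying food across, because as little as 1% OP50 softens the delay. Adding 10 µM CuCl2 to the HT115 diet fully rescues the *chca-1* delay, although copper rescue alone doesn't identify a gene.

If you outcross, test the genotyped lines on pure HT115 as well. A slow line that has lost the deletion points to the second mutation.

Run your screen with the independent null, or with an outcrossed deletion line that keeps pace with N2 on HT115.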